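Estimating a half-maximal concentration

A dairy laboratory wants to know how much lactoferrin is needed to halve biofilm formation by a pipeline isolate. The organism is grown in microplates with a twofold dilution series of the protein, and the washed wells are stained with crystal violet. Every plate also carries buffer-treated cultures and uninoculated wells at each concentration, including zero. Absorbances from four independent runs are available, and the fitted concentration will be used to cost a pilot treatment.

The fitted concentration depends on how the readings are blanked. It seems natural to subtract from each culture the sterile well containing the same dose. However, protein can cause more staining without bacteria than with them. If the sterile signal rises with dose, this subtraction can draw a convincing inhibition curve for an inactive protein. Use one protein-free blank for the whole series.

1. Average replicate wells within each plate. Call the treated cultures Cp, the buffer cultures Cb, the sterile protein wells Sp and the sterile buffer wells Sb. Plot all of them against dose before correcting anything.
2. Confirm that Cb lies clearly above Sb. Otherwise there is too little biofilm to measure a halving.
3. At each dose, calculate the change D = Cp − Cb and the fraction remaining, R = (Cp − Sb)/(Cb − Sb).
4. Tabulate the interference, I = Sp − Sb, separately. Wherever Sp clearly exceeds Cp, it cannot be the background in the culture. Subtracting it and setting the negatives to zero would invent complete inhibition. A smaller Sp does not establish that subtraction is valid.
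5. Allow for some interference persisting in the cultures. If between none and all of it persists, the true fraction remaining lies between R − I/(Cb − Sb) and R, apart from sampling error.
6. Fit R against log concentration for each run, and summarise across runs the concentration at which R reaches 0.5. If it never does, report that staining was not halved within the tested range.

When the limits in step 5 would lead to different costings, count viable attached cells at the relevant doses. When I is negligible, either blank gives much the same curve.

Dye retention by protein-coated plastic is a likely but untested explanation, and how many proteins behave this way is unknown. Reserve dose-matched blanks for systems in which the background has been shown to be equal with and without cells.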